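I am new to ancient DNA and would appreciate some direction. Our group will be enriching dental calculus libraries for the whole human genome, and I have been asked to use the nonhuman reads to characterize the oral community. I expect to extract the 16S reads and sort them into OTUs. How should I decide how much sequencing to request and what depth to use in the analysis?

First ask for some of each library to be held back from enrichment. The unchanged shotgun workflow is your best route to the microbes.

If you must work with captured material, don't borrow a shotgun assignment rate. The capture workflow leaves only about half the usual share of apparent 16S reads with an OTU, for reasons that are not understood. The library will still look healthy, with an undiminished 16S proportion and less than 1% human DNA. This applies to a single MYbaits round, and other protocols may differ.

Run a few libraries both before and after capture, cut them to equal read totals, and analyze them the same way. For each, count unique apparent 16S reads and unique assigned reads per million sequenced, with duplicates included in that million.

A steady assigned yield means you need no extra sequencing. A lower one is a real loss, so try increasing depth in proportion and verify that new unique assigned reads appear. Request your target count divided by the captured yield, in millions of reads, and choose your rarefaction depth from assigned counts.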